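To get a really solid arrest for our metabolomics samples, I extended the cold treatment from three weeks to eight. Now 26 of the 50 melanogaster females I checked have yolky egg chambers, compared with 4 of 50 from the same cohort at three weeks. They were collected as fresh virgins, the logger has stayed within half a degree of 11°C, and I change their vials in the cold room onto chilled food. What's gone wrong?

Most likely nothing has gone wrong with your technique. Dormancy in melanogaster is shallow, and longer cold doesn't keep deepening it. Arrest tends to be strongest around three weeks, depending on the strain, and many females resume yolk deposition by roughly six to nine weeks even in constant cold. Your 8% at three weeks shows that induction worked, and your logger and cold handling make accidental warming unlikely.

I'd go back to three weeks for the metabolomics, which also reduces the effects of ageing and selective survival. Don't go shorter without checking, since many females carry some early yolk in the first two weeks.

- Dissect 30 to 50 siblings from each batch at harvest, and set a cutoff beforehand, such as no more than about 10 to 15% with yolk.
- Snap-freeze straight from the cold, without CO2 and at the same time of day, because metabolites shift within minutes. Five or six pools of about ten females, from separate vials, is a reasonable start.
- If you need a longer treatment, score a pilot at weeks 3, 4, 5 and 6, and harvest before yolk starts rising. Try 10°C or a more strongly arresting strain if that window is too short, watching survival.
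- If every fly must be arrested, dissect quickly in the cold and freeze only the carcasses of yolk-free females, treating controls identically.

Don't pool the remaining eight-week flies as dormant, since yolky ovaries could dominate the differences you measure. Sorted by ovary stage, though, they would make a useful comparison of arrested and escaped females of the same age.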